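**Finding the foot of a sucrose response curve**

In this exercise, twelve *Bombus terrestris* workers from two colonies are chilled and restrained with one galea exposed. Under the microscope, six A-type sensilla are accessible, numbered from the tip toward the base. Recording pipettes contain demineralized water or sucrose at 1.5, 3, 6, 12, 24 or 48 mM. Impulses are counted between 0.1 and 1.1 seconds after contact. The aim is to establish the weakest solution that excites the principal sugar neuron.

Use sensilla 1, 2 and 3 throughout. Positions 4–6 discharge more in water, and their water impulses cannot be separated from sugar impulses. Nonstimulating sugars silence this discharge above roughly 10 mM. If sucrose acts similarly, then:

sucrose count − water count = sugar-driven spikes − suppressed water spikes.

Blank correction thus hides part of the response, and a fixed adjustment for position fails likewise. The positional difference is not widely confirmed, so verify it with water beforehand.

Compare concentrations with water in a mixed model, nesting sensillum within bee and correcting for multiple tests. State the lowest significantly elevated step and its lower neighbor.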